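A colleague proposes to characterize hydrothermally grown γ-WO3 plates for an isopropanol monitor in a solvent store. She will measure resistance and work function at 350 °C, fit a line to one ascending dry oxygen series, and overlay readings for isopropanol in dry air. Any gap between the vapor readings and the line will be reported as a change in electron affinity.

The proposal needs an acceptance test ahead of the oxygen fit. Dry conditions do not ensure that work function tracks band bending alone. In flame-made, undoped γ-WO3, a dry 0–20 vol% oxygen series relates resistance to work function non-monotonically, despite a log-linear acetone response. Whether this carries over to hydrothermal plates at 350 °C is unsettled, but if it does, her gaps would depend on an arbitrary line.

She should replace the single ascent with a stepped descent from 20% to 0% and a return, allowing both signals to stabilize throughout. If ln R is linear in φ and repeats on the return, her calibration is reasonable.

Should the curve change direction, she should leave it unfitted and turn first to isopropanol at unchanging oxygen content. That series needs its own check for log-linearity and shifts well above probe noise. If it passes, ln(R/R_air) = Δφ/(mkT), with dry synthetic air as the baseline and kT = 0.0537 eV, gives an apparent m that does not isolate band bending. I recommend proceeding, with affinity estimates allowed only after the oxygen test is passed.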